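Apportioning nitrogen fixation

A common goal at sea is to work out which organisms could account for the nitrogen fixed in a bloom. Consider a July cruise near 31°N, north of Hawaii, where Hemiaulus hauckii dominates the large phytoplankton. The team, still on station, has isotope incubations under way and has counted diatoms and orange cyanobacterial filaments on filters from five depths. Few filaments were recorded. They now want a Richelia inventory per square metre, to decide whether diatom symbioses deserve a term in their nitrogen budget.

The decision depends chiefly on whether the symbionts were visible. In these blooms, Richelia can share the red fluorescence of its host's chloroplasts and be lost in optical interference from the filter. An almost fully occupied population may then look empty and drop out of the budget.

Keep the host counts, and collect living chains with a gentle tow before leaving. Count cells from many chains in seawater on glass, then crush them slightly to separate their contents. Using optics that transmit red fluorescence, score every trichome bearing a terminal heterocyst. Call a host empty only after dispersal, and list unreadable cells separately. At each depth, calculate:

Heterocysts per litre = hosts per litre × fraction of scored hosts occupied × mean heterocysts per occupied host.

Add the direct counts from other hosts, multiply by 1,000 to convert to cubic metres, and integrate over depth. State the assumption that the tow ratios hold at all depths. A large inventory makes the symbiosis a candidate for the budget, but its fixation rate requires separate measurement.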